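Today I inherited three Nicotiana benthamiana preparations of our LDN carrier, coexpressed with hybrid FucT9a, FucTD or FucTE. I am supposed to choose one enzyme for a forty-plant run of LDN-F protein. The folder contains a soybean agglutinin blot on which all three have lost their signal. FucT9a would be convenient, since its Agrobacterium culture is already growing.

I cannot choose from this blot, because missing GalNAc looks just like masked GalNAc. FucT9a tends to give considerable fucosylated terminal GlcNAc and modest LDN-F. FucTD and FucTE should give mostly LDN-F without that side product, though the evidence covers only one carrier and host.

I will compare spectra of PNGase A-released glycans before and after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Among the survivors, fucosylated GlcNAc sits 203 Da below LDN-F. The enzyme giving the largest LDN-F share of total glycan signal after digestion gets the run.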